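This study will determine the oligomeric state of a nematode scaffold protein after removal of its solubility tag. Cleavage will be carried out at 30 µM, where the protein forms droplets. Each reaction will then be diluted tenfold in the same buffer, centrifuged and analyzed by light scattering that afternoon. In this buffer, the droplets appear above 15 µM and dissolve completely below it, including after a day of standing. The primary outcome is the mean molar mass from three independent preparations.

Diluting and spinning is the standard preparation, but it discards protein when condensates persist. That happens with proteins such as yeast Edc3 and Pat1, which condense below 1 µM and resist salt and glycerol. They require arginine, screened and added early because aging raises the amount needed. Here, dilution gives 3 µM, well below the 15 µM boundary, and even day-old droplets dissolve. We will therefore dilute and centrifuge as planned, without additives, and report the mean molar mass of the supernatants with its standard deviation across preparations.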